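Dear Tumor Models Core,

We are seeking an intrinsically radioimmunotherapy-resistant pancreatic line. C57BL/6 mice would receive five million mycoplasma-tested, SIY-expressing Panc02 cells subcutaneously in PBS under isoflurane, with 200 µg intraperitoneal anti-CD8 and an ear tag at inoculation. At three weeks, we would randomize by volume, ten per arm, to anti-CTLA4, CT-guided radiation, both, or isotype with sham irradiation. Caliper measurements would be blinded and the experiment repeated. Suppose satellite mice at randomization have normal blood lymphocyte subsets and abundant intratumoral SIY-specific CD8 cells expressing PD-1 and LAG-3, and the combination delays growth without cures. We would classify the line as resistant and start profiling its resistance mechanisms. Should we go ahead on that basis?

Calling a line intrinsically resistant places the cause in the tumor cells, so we need to consider what else could prevent cures. Mycoplasma has been excluded, volume randomization balances tumor burden, and sham irradiation covers handling. Brief isoflurane and an ear tag are unlikely to determine a response three weeks later.

The anti-CD8 dose is different. It may help an antigenic tumor establish, but it also changes the host. In an ordinary transplant model, injecting millions of cells acts as a vaccination, priming CD8 cells and seeding the tumor with resident populations. Cures after radiation and checkpoint blockade can depend on that existing immunity. We would be removing CD8 cells just as it forms, so an otherwise curable line could appear resistant.

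Do the satellite mice answer that concern? Normal blood subsets suggest that depletion has worn off, and abundant SIY-specific cells show that priming and infiltration eventually occurred. Neither shows that cells arriving late, into an established tumor, have the same function or residency as those primed at implantation. PD-1 and LAG-3 are compatible with either recent activation or exhaustion, and do not tell us what caused either state. Growth delay without cure fits both a resistant line and an altered immune history. Since all four arms receive the antibody, repeating the experiment cannot separate them.

I am fairly confident that the classification would be premature, although the line may still prove resistant. Before profiling, we should make one change: repeat the treatment comparison in mice given either anti-CD8 or its isotype at inoculation, treating at comparable tumor volumes. If tumors also resist the combination in never-depleted mice, profiling is justified. If those mice are cured, or reject the inoculum outright, we should regard the resistant model as dependent on early CD8 depletion.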